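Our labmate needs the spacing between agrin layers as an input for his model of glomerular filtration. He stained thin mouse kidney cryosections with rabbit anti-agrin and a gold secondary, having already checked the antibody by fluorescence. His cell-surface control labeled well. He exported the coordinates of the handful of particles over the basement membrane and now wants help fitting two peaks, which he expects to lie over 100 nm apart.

Gold secondaries can barely label dense matrix even when fluorescence and surface controls look excellent, probably because the conjugates struggle to get inside. Peaks fitted to so few particles would give his model an unreliable spacing. He should repeat the staining with rabbit anti-agrin, an unconjugated goat anti-rabbit bridge, and finally anti-goat gold, washing between layers. The added reach of up to roughly 10–15 nm is tolerable at his scale. The gain is not well quantified, so he should verify it against two-layer and no-primary sections before fitting anything.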